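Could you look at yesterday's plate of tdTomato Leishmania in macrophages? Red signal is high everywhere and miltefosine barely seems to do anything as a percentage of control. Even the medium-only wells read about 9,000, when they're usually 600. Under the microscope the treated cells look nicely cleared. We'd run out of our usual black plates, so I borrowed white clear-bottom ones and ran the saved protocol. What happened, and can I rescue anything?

The white plates are almost certainly responsible. They reflect excitation light and raise background, and your saved gain may also have saturated the detector. Both would hide the killing you saw.

1. Check the raw values for overflows or identical readings near the maximum. Saturated readings can't be recovered.
2. If they're in range, subtract the medium-only mean (or uninfected macrophages, if included) and recalculate percentages.
3. If you still have the plate, reread from the bottom, setting gain so untreated infected wells reach about 70% of maximum. Replacing the medium with PBS reduces background further. Note the extra incubation time.
4. If controls still separate poorly, fix, stain with DAPI and count amastigotes in at least 100 macrophages per well.

Treat any rescued EC50 as provisional and confirm it in black plates.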